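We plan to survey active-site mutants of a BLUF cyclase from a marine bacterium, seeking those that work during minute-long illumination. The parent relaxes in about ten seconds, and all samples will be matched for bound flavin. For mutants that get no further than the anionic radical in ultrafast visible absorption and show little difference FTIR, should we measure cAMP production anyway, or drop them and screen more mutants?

Unequal chromophore content is the usual suspect for weak signals, but your matching removes it. I'm more concerned that one screen counts successes per attempt and the other counts only change. Neither gives the total that is switched on when attempts are frequent, successes endure, or some units begin that way.

If your mutants relax as slowly as the parent, a minute's light could bank many rare activations. Dark-active protein would also escape the FTIR. You could throw away just what you're seeking.

Measure the cAMP. A fluorotyrosine BLUF cyclase can appear stalled in infrared, give weak FTIR and yet keep essentially normal efficiency, probably by these means. Your homologue and probe differ, so this is a suspicion to test. Run each mutant and the parent in darkness and under your intended illumination, varying ATP to obtain kcat and KM. Check for a small red shift under the same lamp as supporting evidence, but drop a mutant only when its product formation is too low for your purpose.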